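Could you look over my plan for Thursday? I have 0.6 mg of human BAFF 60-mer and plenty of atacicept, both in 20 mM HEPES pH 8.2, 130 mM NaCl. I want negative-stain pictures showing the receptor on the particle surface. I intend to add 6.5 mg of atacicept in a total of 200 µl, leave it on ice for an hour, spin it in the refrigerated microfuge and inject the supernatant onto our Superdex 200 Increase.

Your supernatant may contain only free atacicept, because this complex precipitates almost completely on ice. The solid looks irreversibly crosslinked, but it dissolves at room temperature into intact, coated particles.

Chill and rewarm a few microliters first. If they clear, go ahead with the cold spin and keep the pellet, saving the supernatant until you have checked it for BAFF. Dissolve the pellet in your buffer at room temperature. Do any further spin and the whole column run at room temperature too, collect the early peak, and keep it off ice until you stain.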